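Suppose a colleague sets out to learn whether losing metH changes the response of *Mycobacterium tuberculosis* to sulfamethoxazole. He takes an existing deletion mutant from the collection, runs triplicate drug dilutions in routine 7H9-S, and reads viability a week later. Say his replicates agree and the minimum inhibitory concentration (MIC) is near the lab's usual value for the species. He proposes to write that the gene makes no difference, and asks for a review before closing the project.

His measurement may be accurate, but it cannot support that conclusion. MetH is the B12-dependent methionine synthase, and his medium supplies no B12. Adding the vitamin makes a metH deletion mutant sharply more susceptible to sulfamethoxazole, and the vulnerability also appears inside macrophages. More replicates in the same broth would not uncover it.

The probable reason is that B12 represses the other synthase, MetE, leaving folate stuck in its methylated form, although a shortage of methionine might be responsible instead. The repeat experiment is the same either way.

First, he should test the parent or a complemented derivative beside the mutant. When B12 is plentiful, the gap between defective and intact strains can exceed a hundredfold, so the mutant alone could give an inflated picture of the drug.

Second, and above all, he should run both strains in 7H9-S with and without 0.3 mM B12. A third condition should combine B12 with 1 mM methionine. Complete reversal there would point toward methionine limitation, whereas partial or absent reversal would not establish a folate trap.

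Third, he should dispense 10,000 cells into each well of the dilution series and measure viability by MTT after seven days at 37°C. Every condition needs drug-free wells that grow, or he could credit the drug with inhibition caused by B12 alone.

Fourth, if the vitamin brings the MIC down to a quarter of its value or less, he should present both MICs and sequence metH to verify the stock.

Finally, because no broth dose of B12 is known to match intracellular exposure, he should confirm the shift with both strains in macrophages. J774A.1 cells in 10% fetal bovine serum will serve, with colonies counted at 0 and 72 hours in the presence and absence of 40 µg/mL sulfamethoxazole.

He should withhold the claim that metH makes no difference and keep the project open until this comparison is done.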